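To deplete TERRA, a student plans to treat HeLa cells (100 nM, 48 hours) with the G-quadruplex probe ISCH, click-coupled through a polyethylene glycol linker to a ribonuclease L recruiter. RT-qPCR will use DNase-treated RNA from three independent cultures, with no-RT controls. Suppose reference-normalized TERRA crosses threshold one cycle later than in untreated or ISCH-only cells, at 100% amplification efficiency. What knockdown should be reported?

I'll begin with the arithmetic. At 100% efficiency the product doubles every cycle, so a normalized delay of one cycle means half as much starting template. What I need to decide is whether half the template fairly represents half the TERRA.

I wonder first whether adding the linker and recruiter spoils ISCH's affinity or selectivity for G-quadruplexes. That can happen with conjugates, although a flexible polyethylene glycol spacer helps keep the two ends apart. Lost binding would tend to give no depletion, whereas here a decrease has been measured. Lost selectivity could mean other RNAs are cut too, but it would distort this number only if the reference transcript changed. Degradation of the reference would make me underestimate the knockdown, and inventing the whole effect would require the reference to double. I see nothing that suggests either, and the raw reference Ct values at equal RNA input would show it.

Could bound probe instead stabilize the quadruplexes and block reverse transcription, mimicking depletion? Enough would have to survive washing and RNA extraction to halve the cDNA yield, which seems unlikely after a 100 nM treatment. The ISCH-only cells also carry the same binding group and match untreated cells, which argues against it.

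Finally, I think about telomeric and subtelomeric DNA, which shares TERRA's sequence and could amplify. To shift the estimate appreciably, it would have to supply a sizeable fraction of the signal. DNase treatment deals with that, and no-RT reactions five or more cycles later would cap its contribution at about 3%.

I would report approximately 50% TERRA knockdown after 48 hours at 100 nM, relative to both untreated and ISCH-only cells (ΔΔCt = 1, relative abundance 0.5). That figure describes the TERRA detected by the chosen primers, and it stands whether or not dependence on ribonuclease L has been separately demonstrated.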